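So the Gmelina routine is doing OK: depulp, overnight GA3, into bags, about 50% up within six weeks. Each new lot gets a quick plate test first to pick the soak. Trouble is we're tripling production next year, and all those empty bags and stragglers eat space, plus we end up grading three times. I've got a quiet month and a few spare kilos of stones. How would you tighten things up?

I'd germinate the stones in trays and bag only the seedlings. That gets rid of empty bags, and keeping each week's transplants together should bring you close to one grading.

Keep your soak, then sow about 2 cm apart under 1 cm of washed sand, moist, brightly lit and around 30°C. Prick out twice a week once the cotyledons open, keeping the taproot straight, and shade for a week. Stones often give two or three seedlings, which you can separate.

Use the quiet month to compare your routine with trays, and with trays after three cycles of overnight soaking and daytime drying ahead of the GA3. Add trays of untreated stones and stones scarified before the GA3, even if scarifying does nothing on plates. Watering may wash out GA3 that a plate holds against the stone, so pick the soak by what comes up under normal watering. Four replicates of 50 stones from one lot will do for each. Record usable seedlings and labor, and lift a few transplants to check for bent roots. If that's a problem, sprout stones in damp burlap and bag them as the root tip shows.

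Also crack 50 stones that failed. Empty or rotten ones point to collection, so choose yellow fruit, reject black ones and depulp within a day or two. Firm white kernels mean better pretreatment or more warmth could still pay.

For production, use your plate test to check each lot and tray emergence to set sowing quantities, add about 20%, and clear the trays once the main flush ends.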